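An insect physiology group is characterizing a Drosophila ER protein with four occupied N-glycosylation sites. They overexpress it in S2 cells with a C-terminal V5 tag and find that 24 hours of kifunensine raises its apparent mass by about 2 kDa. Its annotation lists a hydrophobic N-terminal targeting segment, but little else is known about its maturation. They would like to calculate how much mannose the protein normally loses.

Begin with what travels through the gel. In either culture, apparent mass is approximately P + G, where G represents the N-glycans and P represents everything else. Subtracting control from treated gives:

Gap before digestion ≈ ΔP + ΔG.

Four glycans retaining one to four mannoses apiece contribute 4 × (1 to 4) × 162 Da, or 0.6–2.6 kDa. If treatment instead favors a form that keeps a signal sequence of 20–40 residues, ΔP is around 2–4 kDa. Either could yield the observed band, so a second equation is needed. Removing the glycans supplies it:

Gap after digestion ≈ ΔP.

Hence **ΔG ≈ gap before − gap after**.

Obtain both gaps from one gel carrying denatured control and treated lysates, each with and without PNGase F, with the digests in neighboring lanes. Confirm complete removal, remembering that insect glycans with core α1,3-fucose resist this enzyme.

A vanishing gap assigns the shift to N-glycans. A surviving gap means something else contributes, with signal retention a candidate to test by N-terminal mass spectrometry. The precedent is narrow: overexpressed EDEM1, which is cleaved slowly, can keep such a gap for reasons still unproven. If the fly protein is cleaved efficiently, mannose remains the likeliest cause.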